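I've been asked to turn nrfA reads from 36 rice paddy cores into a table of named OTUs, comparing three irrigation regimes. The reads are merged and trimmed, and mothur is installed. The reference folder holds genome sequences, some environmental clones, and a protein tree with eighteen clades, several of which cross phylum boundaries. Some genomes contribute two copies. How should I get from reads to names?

That tree gives me two ways of sorting the same sequences, by resemblance and by owner, and they disagree. If I teach a classifier categories that cut across resemblance, its votes will probably scatter until only the broadest category has enough support.

Here the categories would be organismal lineages. Plain ones can leave many nrfA OTUs as unclassified Bacteria, so a clade that favours flooding could be pooled with one that favours drainage, and I'd see neither response.

So I'll write the gene's history into the names. Each copy gets its own clade from the tree, whatever genome it came from, and doubtful placements get "unassigned". Clones within a clade stay, with their missing ranks padded. Then every rank takes the prefix, from `CladeX_Bacteria` to `CladeX_Genus`.

For the OTUs I'll use OptiClust at 97%, since there is some evidence that greedy clustering coarsens nrfA names and blurs treatment differences. I'll run classify.seqs starting at a cutoff of 50, adjust that using held-out references, and list each OTU by clade and deepest supported taxon.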